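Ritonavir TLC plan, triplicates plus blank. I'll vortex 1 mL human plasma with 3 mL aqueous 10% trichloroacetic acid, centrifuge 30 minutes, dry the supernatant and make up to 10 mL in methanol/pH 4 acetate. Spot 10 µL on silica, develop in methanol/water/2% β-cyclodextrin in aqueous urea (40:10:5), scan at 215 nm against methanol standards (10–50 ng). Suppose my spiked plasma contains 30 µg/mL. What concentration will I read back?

Your dilution would put 30 ng in each spot at full recovery, so consider what the ritonavir goes through on the way. It starts about 98–99% bound to plasma proteins. When the acid arrives, those proteins unfold and aggregate within seconds. Protonation improves the drug's water solubility, but it remains a large, greasy molecule surrounded by exposed hydrophobic protein and ion-pairing trichloroacetate, with no organic solvent to draw it away. Much of it probably ends up in the pellet you discard.

Whatever stays dissolved spends half an hour below about pH 1. Drying then concentrates the acid, because TCA boils near 196°C, exposing ritonavir's carbamate and urea groups to cleavage, especially if you heat it.

The survivors reach the plate with up to 300 µg of TCA per spot, about ten thousand times the intended drug mass. That can distort migration and add absorbance at 215 nm. Your methanol standards experience none of this, and your blank can reveal background but cannot correct for lost drug.

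I would expect well under 30 µg/mL, probably below your lowest standard, which corresponds to 10 µg/mL in plasma, and possibly no quantifiable spot. The exact recovery needs measuring. Precipitate with about three volumes of acetonitrile instead, or extract into ethyl acetate, and calibrate with spiked plasma taken through the whole procedure. Comparing plasma spiked before and after extraction with your methanol standards will separate drug loss from interference on the plate.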